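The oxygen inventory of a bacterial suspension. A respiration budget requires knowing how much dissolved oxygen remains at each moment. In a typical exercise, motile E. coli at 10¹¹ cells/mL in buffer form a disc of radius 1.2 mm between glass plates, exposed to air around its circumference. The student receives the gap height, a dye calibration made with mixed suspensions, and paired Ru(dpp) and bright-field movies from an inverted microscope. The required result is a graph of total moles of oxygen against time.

Summing every converted pixel inflates the inventory. Oxygen-starved central cells cease swimming and form a deposit that attenuates fluorescence, creating fictitious oxygen over a large area. Calibration with mixed suspensions does not reproduce that deposit.

At each time point, segment the dense, immotile core using bright-field and assign it zero oxygen. Calibrate only the surrounding motile annulus, then sum concentration × ring area × gap height over its rings. Never reuse a mask, because the boundary moves. State that the core's zero is inferred, and check that the annular profile declines towards it.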